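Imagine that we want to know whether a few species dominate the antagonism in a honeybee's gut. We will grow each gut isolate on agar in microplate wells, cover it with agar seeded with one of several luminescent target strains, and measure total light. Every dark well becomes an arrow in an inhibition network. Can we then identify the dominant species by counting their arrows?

Your count is only as good as your arrows. A powerful inhibitor can sit inside a halo of living, glowing target cells, and its arrow vanishes. Staphylococcus aureus is scored wrongly much less often when added in broth. For Escherichia coli Xen14, format barely matters. So test every target both ways, imaging known producers, including a hydrophobic antibiotic's producer, beside a fast-growing nonproducer, target-only wells and blanks. Choose broth wherever producers reach background and the nonproducer shines. Then, since many hits can fail retesting, count only the arrows that an independent assay supports.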